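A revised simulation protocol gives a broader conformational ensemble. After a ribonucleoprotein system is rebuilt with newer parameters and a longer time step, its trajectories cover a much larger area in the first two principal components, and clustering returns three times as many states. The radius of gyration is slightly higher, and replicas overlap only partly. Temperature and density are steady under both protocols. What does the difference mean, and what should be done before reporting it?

The difference cannot yet be read as better sampling or greater flexibility. Partly overlapping replicas make incomplete convergence the leading explanation, followed by a real force field or water model effect (possibly fraying or interface loss), and then a rebuild or time step problem. Steady temperature and density distinguish none of these.

Before reporting, work through the following, cheapest first.

1. Put the analysis on a common footing. Use identical atoms, alignment, simulated time and frame spacing, then run PCA and clustering on the pooled trajectories. Separately fitted components are not comparable, and cluster counts can change sharply with the cutoff.
2. Find what moves. Inspect structures from the new clusters, along with per-residue fluctuations, base pairing, RNA tertiary contacts and native interface contacts. Calculate protein and RNA RMSD separately, because one can look normal while the other unravels. Repeat without flexible tails, since one wandering terminus could explain both the extra states and the larger radius of gyration.
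3. Audit the rebuild. Compare protonation, ions, metal sites and periodic imaging, and confirm that the water model suits the force field. With ff19SB/OL3, polarizable O3P water can disorganize the protein, starting at long loops and termini, so use fixed-charge water. Even OPC can disrupt an interface or intricate RNA fold in microsecond runs, though how widely is uncertain. A 4 fs step normally needs hydrogen mass repartitioning and constrained bonds to hydrogen.
4. Test convergence. Compare trajectory halves, leave out each replica in turn, and calculate uncertainties across replicas. The difference between protocols should exceed that uncertainty, and states should be revisited, because one-way departures suggest drift.
5. Separate the two changes. Run the new parameters at the old time step, with three to five replicas of matched length. If the broadening persists, the parameters or rebuild are responsible. If it disappears, investigate the integration settings and keep the shorter step meanwhile, since a valid time step should barely affect equilibrium populations. If native contacts are being lost, also compare with ff14SB/OL3 in SPC/E, which tends to hold them more tightly.
6. Compare with experiment where possible, using SAXS for overall size or NMR for local contacts and flexibility.

If the effect survives, report it as a dependence of the ensemble on the parameters, and call it an improvement only with experimental support. If replicas still disagree, extend them or show them individually without quoting state populations.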